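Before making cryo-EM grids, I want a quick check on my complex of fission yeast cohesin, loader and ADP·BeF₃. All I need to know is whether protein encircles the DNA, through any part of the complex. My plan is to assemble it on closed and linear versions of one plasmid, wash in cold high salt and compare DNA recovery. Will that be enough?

Cold washes would mislead me if I were claiming completed loading, since the ADP·BeF₃ intermediate survives them on closed DNA just as ATP-loaded cohesin does. That claim would call for an hour in high salt at 32°C. But I'm asking only whether DNA is enclosed at all, and the closed-versus-linear comparison answers that whichever part of the complex surrounds it. I'll use equal DNA inputs, include no-nucleotide blanks and wash cold as planned. If circles stay and linear DNA washes away, I'll record enclosure and make the grids.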